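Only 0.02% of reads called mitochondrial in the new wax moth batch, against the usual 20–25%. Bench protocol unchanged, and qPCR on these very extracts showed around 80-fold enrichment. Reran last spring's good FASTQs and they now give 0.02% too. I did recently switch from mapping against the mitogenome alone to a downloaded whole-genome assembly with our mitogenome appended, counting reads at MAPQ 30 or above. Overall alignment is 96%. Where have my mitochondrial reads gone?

They're almost certainly still in your BAM, with MAPQ near zero. The downloaded assembly probably already contains the mitogenome, so appending yours gave each read two equally good placements, and your filter discards them. The old FASTQs failing too puts the fault in the analysis, so there's no need to repeat any preps.

To confirm, run samtools idxstats on the unfiltered BAM and look for another contig with a huge read count for its length. Then align your mitogenome against the original download with minimap2 or BLAST, since the copy may not be labelled mitochondrial.

- If you find a standalone contig of about 15 kb, or scaffolds that are entirely mitochondrial, remove them and keep only your mitogenome.
- If a long, nearly identical match lies within a chromosome, it is a recent nuclear insertion (NUMT) or a misassembly. Hard-mask that stretch with bedtools maskfasta, leaving diverged NUMTs to attract their own reads.
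- If there's no duplicate, check that your mitogenome made it into the index and that your script counts the right contig name.

Rebuild the index and run last spring's FASTQs first. Once they return to roughly 20–25%, process the new batch. If you need a number today, mapping to the mitogenome alone remains fine for measuring enrichment.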